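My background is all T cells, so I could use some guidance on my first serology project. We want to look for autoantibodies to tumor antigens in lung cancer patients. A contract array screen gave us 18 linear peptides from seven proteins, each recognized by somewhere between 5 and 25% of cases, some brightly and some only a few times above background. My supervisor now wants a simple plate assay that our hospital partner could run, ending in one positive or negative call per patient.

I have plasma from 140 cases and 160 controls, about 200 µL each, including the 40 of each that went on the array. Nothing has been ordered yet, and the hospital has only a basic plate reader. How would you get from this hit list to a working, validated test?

I'd retest the peptides individually, then aim to pool the brightest into a one-well ELISA. Order all 18 with biotin and a spacer, at 90% purity or better. Coat streptavidin plates at 1 µg/mL, add plasma at 1:100, and detect with HRP anti-human IgG and TMB, subtracting each sample's no-peptide background. Duplicates will use about 40 µL.

Develop the assay using only the 80 array samples. Expect several hits to disappear, and keep perhaps four to eight that add cases without adding controls, discounting signals near the cutoff.

A pool can read below a sample's best single peptide, probably because fewer antibodies can bind with both arms. Bright responses usually survive, but those only a few times above background can vanish. Losses vary between assays, so compare an equimolar pool of the bright peptides with the individual results. Add weaker peptides only if the pool gains more cases than it loses. If too many drop out, test two or three smaller pools or keep separate wells, calling a patient positive if any exceeds its own cutoff. Set cutoffs for about 95% specificity across the whole panel. If few peptides reproduce, try the full-length proteins.

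Then lock the protocol and test the untouched 100 cases and 120 controls, blinded and mixed across plates. Only these give honest performance estimates, and sensitivity will probably be modest. Check that controls match for age, smoking and sample handling.

Finally, have the hospital rerun about 30 samples, with a shared calibrator and controls on every plate. Clinical use would still need prospective validation, including patients with benign nodules.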